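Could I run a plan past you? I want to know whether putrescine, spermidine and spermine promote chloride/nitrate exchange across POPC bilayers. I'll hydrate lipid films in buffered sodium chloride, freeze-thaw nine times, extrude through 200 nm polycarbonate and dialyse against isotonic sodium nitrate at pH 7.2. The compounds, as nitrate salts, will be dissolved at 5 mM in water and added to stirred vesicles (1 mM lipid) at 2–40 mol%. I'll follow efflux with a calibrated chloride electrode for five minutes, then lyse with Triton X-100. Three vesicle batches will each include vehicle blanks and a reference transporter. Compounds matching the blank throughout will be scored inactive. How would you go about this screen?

My first question is whether the compounds will reach the vesicles. Greasy transporters can precipitate when added from water and look falsely inactive, but these polyamine salts are freely soluble, so aqueous stocks suit them. At pH 7.2 they carry roughly two to four positive charges and should partition poorly into zwitterionic POPC. That makes flat traces plausible, but poor partitioning would be a real reason for inactivity.

Next I wonder about the counterion. Hydrochlorides would add chloride directly to the solution being measured, which your nitrate salts avoid. The top dose is 0.4 mM polyamine, bringing at most about 1.6 mM nitrate, which is small beside a typical isotonic nitrate bath. Because the amines are already protonated, they should also place little demand on the buffer.

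The addition volume deserves a look, since reaching 40 mol% from a 5 mM stock means adding roughly 8% by volume. That will shift the electrode reading slightly and impose a modest osmotic gradient. Extruded vesicles should largely tolerate this, and the vehicle blanks would reveal any dilution step or leakage. Polyamines can also aggregate vesicles, but that mainly concerns anionic lipids, so I see little risk with pure POPC.

Finally, I ask whether a negative result would be interpretable. The reference transporter shows that exchange is detectable in each batch, and Triton confirms that chloride remained trapped and available for release. Five minutes could miss very slow transport, but matching the blank at loadings up to 40 mol% is a reasonable definition of inactivity for this screen.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, and that compounds tracking the blank can be scored inactive for chloride/nitrate exchange across POPC under these conditions.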